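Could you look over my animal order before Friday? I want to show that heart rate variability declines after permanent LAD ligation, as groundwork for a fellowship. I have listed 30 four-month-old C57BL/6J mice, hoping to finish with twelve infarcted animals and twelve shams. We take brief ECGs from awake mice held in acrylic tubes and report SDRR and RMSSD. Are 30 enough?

Change the order to C57BL/6 × 129 F1 hybrids, such as B6129SF1/J. In a tube, C57BL/6 mice have so little variability that even a large infarct may barely lower it, and extra animals will not enlarge that effect. Hybrids begin about three to four times higher and can lose 60–80%.

You will also need more mice, because roughly half of infarcted hybrids die. For six survivors of each sex, allow 15 males and 12 females, plus your twelve shams.

Laboratories disagree on this effect, so test a small batch first. Acclimatise them as planned, record for ten minutes alongside a few C57BL/6, and look for severalfold higher values. Then give atropine (0.5 mg/kg) with propranolol (1 mg/kg) intraperitoneally. Ten minutes later, the strains should look alike, showing that the extra variability is autonomic.

Use the pilot's spread to revisit your target of twelve, assuming a more modest decline than 60%. Compare with shams on days 3, 7, 14 and 28, skipping day 1 because of surgery and analgesia.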